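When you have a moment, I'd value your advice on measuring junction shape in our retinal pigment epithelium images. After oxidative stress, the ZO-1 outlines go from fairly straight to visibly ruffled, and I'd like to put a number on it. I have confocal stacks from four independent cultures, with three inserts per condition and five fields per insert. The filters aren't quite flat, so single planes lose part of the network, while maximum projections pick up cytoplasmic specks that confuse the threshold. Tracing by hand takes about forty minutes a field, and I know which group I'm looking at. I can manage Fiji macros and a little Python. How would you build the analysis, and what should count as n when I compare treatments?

I'd project just the junctional surface, segment the cells automatically, and measure the tortuosity of each edge, meaning its path length divided by the straight distance between its two tricellular vertices. Your n is four independent cultures.

- Have a script assign random filenames first, so that tuning and corrections are blind.
- Use Fiji's LocalZProjector to follow the ZO-1 surface, keeping one or two slices on either side. This handles the uneven filter and excludes most cytoplasmic specks.
- Subtract background, blur by about one pixel and run MorphoLibJ's Morphological Segmentation. Watershed finds closed outlines, so isolated specks matter less. If it struggles, use Cellpose to seed the watershed, since Cellpose's own outlines can smooth away ruffles. Tissue Analyzer is handy for manual corrections.
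- Skeletonise the boundaries and use Analyze Skeleton, or skan in Python, to get branch lengths and end-to-end distances. Drop edges touching the image border and those shorter than about 2 µm.
- Smooth the edge coordinates slightly, because pixel steps inflate length depending on orientation. Keep pixel size and smoothing identical throughout, ideally with pixels around 0.1 µm.

For each field, divide the summed path lengths by the summed straight distances, so that 1 means perfectly straight. This is more specific than circularity, which also changes with elongation. Record cell area and the fraction of border lacking ZO-1 separately, because watershed will draw across real gaps.

Check the pipeline against blinded tracings of small crops from about ten fields spanning both conditions, looking especially for greater error in stressed cells. Then freeze the settings and run the batch, saving overlays to inspect.

Average fields within inserts, then inserts within each culture and condition. Compare the four pairs with a paired t-test, or use repeated-measures ANOVA for more treatments. Plot the paired culture means and report the difference with its confidence interval. Avoid a Wilcoxon test here, as four pairs can never reach a two-sided p below 0.05.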